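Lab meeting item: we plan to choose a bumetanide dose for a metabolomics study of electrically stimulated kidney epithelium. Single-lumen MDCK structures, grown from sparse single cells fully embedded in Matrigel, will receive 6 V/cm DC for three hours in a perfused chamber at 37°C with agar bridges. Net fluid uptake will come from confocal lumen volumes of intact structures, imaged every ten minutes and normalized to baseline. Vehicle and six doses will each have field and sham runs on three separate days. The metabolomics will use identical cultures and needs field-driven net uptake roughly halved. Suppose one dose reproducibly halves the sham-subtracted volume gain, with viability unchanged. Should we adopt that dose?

To adopt the dose, I need lumen volume to report net fluid uptake, the reduction to belong to the field response, and the result to carry over to the metabolomics cultures.

Geometry comes first. MDCK cysts grown from single cells fully embedded in Matrigel normally have their apical surface facing inward, leaving basolateral NKCC1 accessible to bumetanide. With one closed lumen, volume gained is fluid that entered minus fluid that left. Sparse seeding makes fusion an unlikely source of growth, and confocal volumes avoid mistaking a change of shape for inflation. Three hours allows little proliferation or hollowing by cell death.

The strongest contrary case I can construct is that the drug leaves secretion untouched and makes the epithelium leakier, so that the cysts gain half as much while pumping just as hard. That would undermine a claim that chloride transport had been halved. However, the stated requirement is to halve net uptake, which already includes leakage. The structures are also intact, and imaging every ten minutes would reveal substantial collapse and refilling. The same reasoning covers any electro-osmotic contribution, since that water counts toward net uptake too.

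Bumetanide could reduce resting secretion, but each dose has its own sham, so that effect is subtracted. Baseline normalization could mislead if starting sizes differed systematically, though a chance imbalance is unlikely to recur across three days of equivalent cultures. Agar bridges and perfusion limit electrode products and heating, and vehicle runs experience the same field. Unchanged viability argues against the reduction being due to dying cells.

Finally, the metabolomics uses identical cultures, so I am not extrapolating to a different polarity, drug access or mechanical constraint. The pilot measures the required quantity in the system where it will be used. I see little risk of choosing wrongly on that evidence, and I would adopt the dose.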